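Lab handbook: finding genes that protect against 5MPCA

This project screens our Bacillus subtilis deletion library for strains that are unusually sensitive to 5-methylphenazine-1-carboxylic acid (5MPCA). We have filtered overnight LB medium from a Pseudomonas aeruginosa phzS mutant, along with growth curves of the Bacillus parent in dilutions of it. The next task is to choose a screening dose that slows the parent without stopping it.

1. Replace the filtrate before choosing a dose. Disrupting Pseudomonas phzS can leave almost no 5MPCA, so hits could reflect other secretions.
2. Use E. coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, because this combination releases 5MPCA.
3. Shake overnight in LB at 30 °C. Keep plasmid selection if Bacillus tolerates it, because yield otherwise falls.
4. Centrifuge, filter and verify 5MPCA by LC-MS, since results vary between labs.
5. Add dithiothreitol to 5 mM just before use to increase activity, then repeat the dilutions against identically treated empty-vector filtrate.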